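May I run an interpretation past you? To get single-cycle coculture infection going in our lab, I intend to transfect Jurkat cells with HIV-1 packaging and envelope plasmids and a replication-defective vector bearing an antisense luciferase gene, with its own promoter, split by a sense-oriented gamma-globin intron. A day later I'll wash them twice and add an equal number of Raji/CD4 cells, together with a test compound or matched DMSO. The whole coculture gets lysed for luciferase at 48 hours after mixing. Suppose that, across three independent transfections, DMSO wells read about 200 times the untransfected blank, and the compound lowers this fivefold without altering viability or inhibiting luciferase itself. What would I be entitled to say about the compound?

Suppose the compound were declared an inhibitor of infection and later proved not to be, despite normal viability and luciferase activity. Working backwards, one explanation would be that the light came directly from plasmid in the transfected Jurkat cells, which remain in the lysate and which an untransfected blank cannot represent.

The reporter's construction largely closes that route. Transcripts from the luciferase promoter contain the intron backwards and cannot splice it out. Vector transcripts can lose the intron, but carry luciferase in antisense. A functional gene arises only after the spliced vector RNA is reverse transcribed, normally following packaging and entry into another cell. To account for the result, leakage would have to supply most of a signal 200 times the blank, which is implausible. A small constant background would merely understate the inhibition. An envelope-free or reverse transcriptase inhibitor well would measure that floor.

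The other step the controls cannot see is gene expression. A compound could suppress the reporter's promoter after successful infection, without killing cells or inhibiting the enzyme. It would need to cut expression by about 80% in healthy cells, which is possible for certain transcriptional inhibitors but is not the likeliest explanation here. Treating cells that already carry an intronless reporter with the same promoter would check this during follow-up.

The supported statement is that the compound reduces single-cycle HIV-1 vector infection in this coculture about fivefold, as measured by the reporter, at a concentration without detectable toxicity or luciferase inhibition. Since both cell populations are exposed throughout, it could act on particle production, cell contact, entry, reverse transcription or a later step. Naming that step, or claiming selectivity for cell-to-cell over cell-free transmission, would require timed addition and a cell-free comparison.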